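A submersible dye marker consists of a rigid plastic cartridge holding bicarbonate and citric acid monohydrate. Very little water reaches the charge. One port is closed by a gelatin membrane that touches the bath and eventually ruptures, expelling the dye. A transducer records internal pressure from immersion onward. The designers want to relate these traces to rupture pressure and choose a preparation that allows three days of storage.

Keep the acid hydrated, and assemble and foil-pack the cartridges in dry air. The reason follows from treating each rupture as the meeting of two curves.

After a lag L, let pressure rise at rate k, so that P(t) = k(t − L). Suppose the wet membrane initially withstands pressure S₀ and weakens at rate b, giving S(t) = S₀ − bt. Setting P equal to S gives the rupture time and pressure:

t* = (S₀ + kL)/(k + b)

P* = k(S₀ − bL)/(k + b)

Provided the membrane outlasts the lag, a smaller k or longer L lowers P*. Drying the acid, the obvious storage precaution, removes water that helps the reaction run and therefore weakens the burst. If b is zero, however, P* equals S₀ regardless of speed. Hence, if the acid must be dried, shield the membrane from water while pressure accumulates.

These straight lines only approximate a likely mechanism. Borrow 15–19% relative humidity from capsule practice as a starting point, then plot rupture pressure against rupture time for at least five fresh and five stored cartridges.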